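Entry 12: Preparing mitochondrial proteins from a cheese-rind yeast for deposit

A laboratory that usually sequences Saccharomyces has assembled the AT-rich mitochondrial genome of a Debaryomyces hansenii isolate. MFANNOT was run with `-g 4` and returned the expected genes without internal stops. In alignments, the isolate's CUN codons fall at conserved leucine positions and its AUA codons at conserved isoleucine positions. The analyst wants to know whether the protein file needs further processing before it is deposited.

Retranslating these genes with table 3 out of habit would wrongly replace CUN leucines with threonine and AUA isoleucines with methionine. Separate translation is needed for yeasts such as Saccharomyces, which use table 3 but are best annotated under table 4, because MFANNOT accepts false upstream AUA starts under table 3.

Here the alignments support table 4, and the run already used it, so one setting serves for both coordinates and proteins. Keep MFANNOT's translations, make the routine checks of starts, lengths and intron boundaries, and deposit the records with table 4.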